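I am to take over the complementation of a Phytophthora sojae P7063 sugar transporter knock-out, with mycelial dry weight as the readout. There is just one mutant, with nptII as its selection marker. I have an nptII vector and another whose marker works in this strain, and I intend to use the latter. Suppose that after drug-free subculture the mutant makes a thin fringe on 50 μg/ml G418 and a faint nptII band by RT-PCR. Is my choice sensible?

Switching markers can be unnecessary when a P. sojae mutant has lost all G418 resistance and detectable nptII transcript. An Avr1b-1 knock-out of P7063 in that state can be selected again with fresh nptII despite a positive genomic PCR, with a no-plasmid plate as the check.

My line would fail on both counts. A thin fringe is still growth, and a faint band is still transcript. Such a recipient gives numerous false positives on G418, and I have no sibling line to screen. I'll use the other marker as intended.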